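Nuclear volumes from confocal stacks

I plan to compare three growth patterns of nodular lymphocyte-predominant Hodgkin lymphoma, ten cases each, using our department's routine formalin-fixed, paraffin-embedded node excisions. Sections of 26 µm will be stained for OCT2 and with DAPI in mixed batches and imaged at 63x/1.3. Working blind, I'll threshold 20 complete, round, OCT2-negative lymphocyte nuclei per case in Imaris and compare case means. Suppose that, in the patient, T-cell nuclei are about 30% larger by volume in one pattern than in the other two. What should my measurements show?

You should see case means roughly 30% higher in that one pattern, with the other two close together. That corresponds to about 9% in diameter, or roughly half a micrometre on a 6 µm nucleus. Confocal stacks at 63x/1.3 can pick this up when averaged over 20 nuclei per case, and 26 µm sections leave ample room for complete nuclei of either size.

What could undo this is processing, since fixation, dehydration and paraffin embedding shrink nuclei appreciably. But shrinking every nucleus by a similar fraction leaves the ratio intact. To erase the difference, one pattern would have to shrink about 8% more in every dimension, consistently across its cases. That would be plausible if one group were needle cores, previously frozen tissue or blocks from another laboratory. Yours are all node excisions from the same departmental routine, processed before anyone knew the growth pattern. Variation in fixation between blocks should therefore add scatter within each group without favouring any of them. Mixed staining batches and blind thresholding keep the later steps even as well.

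The straightforward expectation holds. Absolute volumes will be smaller than in the patient, and individual cases may overlap, but the affected pattern should average about 1.3 times the other two.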